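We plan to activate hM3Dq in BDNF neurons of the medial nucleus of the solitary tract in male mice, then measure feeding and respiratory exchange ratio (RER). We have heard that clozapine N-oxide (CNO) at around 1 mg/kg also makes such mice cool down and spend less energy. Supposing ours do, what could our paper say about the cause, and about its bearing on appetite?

Start with what produces the readings. An injected mouse experiences handling, activation of the targeted neurons and any off-target actions of CNO. A saline comparison accounts for handling but leaves the other two combined, so it cannot assign the cooling to either.

1. To separate them, give receptor-negative littermates the same injections. Similar suppression in both groups points to CNO itself. Suppression confined to hM3Dq mice lets you write that the evidence points to the targeted neurons.

2. Next, consider the order of events. Higher doses probably drive the neurons harder and push mice towards a torpor-like state. That state might itself lower intake and RER. Alternatively, eating and activity might decline first, with expenditure and temperature following. Both routes predict four lowered readings, so present both as possibilities.

3. You can still test whether the feeding effect requires suppression, by looking for one without the other. Give both groups saline and 0.03, 0.1, 0.3 and 1 mg/kg CNO intraperitoneally. Record expenditure and temperature alongside intake and RER, especially over the first few hours.

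4. Select an effective dose that spares expenditure and temperature. For these neurons in males at 22 °C, that is 0.03 mg/kg. Expect reduced eating and a smaller but clear RER fall, and confirm this with your own expression levels and housing.

5. Match the claim to the outcome. An effect that persists without suppression does not require it. If the two disappear together, you have not separated them and should report them together. Since eating less lowers RER, even a persisting fall does not establish a direct action on fuel use.

Build the appetite claim on the sparing dose. Report the high-dose cooling as an observation, say what the littermates indicate about its source, and offer the torpor-like state as a probable interpretation.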